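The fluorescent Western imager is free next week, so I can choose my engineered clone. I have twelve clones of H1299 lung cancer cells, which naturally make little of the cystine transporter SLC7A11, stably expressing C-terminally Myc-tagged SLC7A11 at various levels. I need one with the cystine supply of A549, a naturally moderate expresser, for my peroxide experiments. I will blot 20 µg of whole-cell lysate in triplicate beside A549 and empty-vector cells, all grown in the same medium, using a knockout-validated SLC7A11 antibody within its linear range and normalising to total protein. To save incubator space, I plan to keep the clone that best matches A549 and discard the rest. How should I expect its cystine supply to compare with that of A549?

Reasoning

A matching band will tell you that the two lines contain similar amounts of SLC7A11 per microgram of protein. An unrelated protein or a saturated signal could create a false match, but your knockout-validated antibody and linear range make both unlikely. Differences in available cystine are also covered, since everything grows in the same medium.

Whole-cell lysate, however, counts transporter inside the cell along with transporter at the surface. SLC7A11 must pair with SLC3A2 to reach the plasma membrane and work, and you have raised only one member of that pair. Your clones must draw on their existing SLC3A2, which also serves other transporters such as LAT1. Any unpaired SLC7A11, or any whose trafficking is disturbed by the tag, would add to the band without importing cystine. A small Myc tag is often tolerated, so the partner concerns me more.

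Even equal surface amounts need not give equal supply. The transporter exports one glutamate for each cystine it imports, so its rate depends on intracellular glutamate. A549 has mutant KEAP1 and persistently active NRF2, which couples its SLC7A11 expression to heavy glutamine use and a high capacity for cystine reduction and glutathione synthesis. Adding the transporter to H1299 does not recreate that metabolism. The difference matters under peroxide, because too little cystine limits glutathione, while too much consumes the NADPH needed for peroxide removal.

You should therefore not count on the best-matching clone having the supply of A549. The likelier risk is that it imports less, although I am only moderately sure of the direction and much surer that the blot cannot settle it. Use next week's imaging to make a shortlist that includes some higher expressers, then choose by a short labelled-cystine uptake assay beside A549, taking the erastin-sensitive portion as transporter activity. Freeze vials of all twelve before clearing the incubator, which saves the same space without losing the clone you may turn out to need.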